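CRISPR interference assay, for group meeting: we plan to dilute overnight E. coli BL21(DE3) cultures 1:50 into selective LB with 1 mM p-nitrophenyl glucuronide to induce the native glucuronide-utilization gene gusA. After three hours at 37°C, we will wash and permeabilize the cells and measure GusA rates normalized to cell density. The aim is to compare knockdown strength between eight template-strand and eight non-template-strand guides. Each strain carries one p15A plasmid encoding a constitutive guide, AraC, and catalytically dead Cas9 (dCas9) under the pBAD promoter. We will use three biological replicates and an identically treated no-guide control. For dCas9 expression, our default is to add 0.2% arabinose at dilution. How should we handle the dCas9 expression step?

I need enough dCas9 to distinguish the guides, and enough gusA expression to measure knockdown against. The glucuronide is both inducer and chromogenic substrate, so it will release yellow product during growth, but washing and measuring rates deal with that. General dCas9 burden should be largely shared by the no-guide control.

Arabinose induces pBAD, but it is also food here. Unlike common ara-deficient cloning strains, BL21(DE3) can metabolise it, and 0.2% is about 13 mM, a substantial sugar supply in LB. Using it can lower cAMP, and gusA needs cAMP–CRP activation as well as its glucuronide inducer. I therefore risk suppressing the reporter in every strain during the very three hours when I want it induced. The no-guide control would share that suppression, but dividing by it cannot restore lost signal. If rates approach background, strong and weak guides will look alike.

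Could I just use less arabinose? The cells would consume it, giving a changing and potentially uneven dose. Inducing overnight and washing would separate the sugar from gusA induction, but regrowth from 1:50 would dilute much of the stored dCas9.

Do I need to induce at all? pBAD leaks somewhat in LB without glucose, the plasmid has roughly ten copies, the guides are constitutive, and the target is a single chromosomal locus. Basal dCas9 could well suffice, and it would already be present when gusA switches on. A low level is also less likely to push good guides to the same floor. However, I haven't measured either basal repression or the arabinose penalty, so I should check before committing all sixteen guides.

I'll plan to omit arabinose and rely on basal dCas9, after one small pilot with the no-guide strain and two guides from each class, with and without 0.2% arabinose. Strong control activity and clear non-template-strand knockdown without sugar will confirm that choice. I'll add arabinose to the full comparison only if basal repression proves inadequate and the induced control stays well above background.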